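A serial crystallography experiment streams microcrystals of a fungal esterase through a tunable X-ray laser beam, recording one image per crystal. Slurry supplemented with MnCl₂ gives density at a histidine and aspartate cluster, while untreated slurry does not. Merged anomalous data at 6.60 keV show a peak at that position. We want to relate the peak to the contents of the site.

Merging averages over many sites, so the signal is A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn), where q is occupancy. Zinc belongs here because stray traces can dominate even salt-dependent sites. At 6.60 keV, A ≈ 3.9q(Mn) + 1.0q(Zn), which many mixtures satisfy.

Crossing an edge raises only that element's f″, by about 3.4 electrons. Subtraction therefore gives q(Mn) ≈ [A(6.60) − A(6.50)]/3.4 and q(Zn) ≈ [A(9.70) − A(9.60)]/3.4.

Measure one slurry at all four energies, and bracket any other fluorescing metal's edge. With common phases and resolution, obtain A as f″(S) × site peak / mean sulfur peak, using f″(S) = 0.8 for the lower pair and 0.4 for the upper.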